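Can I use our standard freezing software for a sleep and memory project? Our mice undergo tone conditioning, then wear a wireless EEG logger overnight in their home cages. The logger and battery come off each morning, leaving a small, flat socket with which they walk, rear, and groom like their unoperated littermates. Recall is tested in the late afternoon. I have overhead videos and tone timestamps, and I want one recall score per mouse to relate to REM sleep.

A freezing score arises from differences between successive video frames. A moving mouse changes many pixels, a motionless one changes few, and the software counts the quiet stretches.

That becomes misleading when a mouse is tested under a load that makes it rest its head equipment against the floor or wall. Resting and freezing then look alike to both software and people, and you may need lighter hardware or a separate behavioral group. Your logger comes off hours before recall, however, and your mice move normally with the socket. There is no burden to prop during the test, so use your standard software as follows.

1. Check that lighting, camera position, and frame rate are consistent. Restrict the analysis to the chamber, and mask any cue light or timestamp.

2. Have someone who has not seen the sleep data score clips from several mice, covering both baseline and tones. Define freezing as no movement except breathing.

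3. Adjust the motion threshold to match those scores. Fix a minimum bout length, commonly one second, and check agreement on clips that were not used for tuning.

4. Apply the same settings to all videos. For each tone, divide the seconds spent freezing by the tone's duration and multiply by 100.

5. Score the period before the first tone in the same way. Immobility should generally be low there and rise with the cue. High baseline values can reflect fear of the test context, so report them alongside the tone values.

6. Average over a set of tones chosen in advance to get each animal's recall score. Early tones are a sensible choice if the session is long enough for extinction to begin.

You can then relate those scores to REM sleep in the same animals, as you planned.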